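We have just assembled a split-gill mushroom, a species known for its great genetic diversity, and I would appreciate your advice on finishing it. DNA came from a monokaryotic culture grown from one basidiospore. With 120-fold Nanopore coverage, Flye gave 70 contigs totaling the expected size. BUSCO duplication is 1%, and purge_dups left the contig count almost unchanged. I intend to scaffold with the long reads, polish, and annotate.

An assembly of the right size in dozens of pieces usually results from repeats that the reads cannot span. Divergent haplotypes add further breaks when both are in the sample, as in a dikaryon. That is when repeatedly removing haplotig reads and reassembling can help after an inadequate purge.

Your monokaryon contains one haploid genome, however diverse the species is, so follow your original plan with the complete read set. Scaffold, confirm that reads support each join, and polish. Then recheck BUSCO completeness, mask the repeats, and annotate.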